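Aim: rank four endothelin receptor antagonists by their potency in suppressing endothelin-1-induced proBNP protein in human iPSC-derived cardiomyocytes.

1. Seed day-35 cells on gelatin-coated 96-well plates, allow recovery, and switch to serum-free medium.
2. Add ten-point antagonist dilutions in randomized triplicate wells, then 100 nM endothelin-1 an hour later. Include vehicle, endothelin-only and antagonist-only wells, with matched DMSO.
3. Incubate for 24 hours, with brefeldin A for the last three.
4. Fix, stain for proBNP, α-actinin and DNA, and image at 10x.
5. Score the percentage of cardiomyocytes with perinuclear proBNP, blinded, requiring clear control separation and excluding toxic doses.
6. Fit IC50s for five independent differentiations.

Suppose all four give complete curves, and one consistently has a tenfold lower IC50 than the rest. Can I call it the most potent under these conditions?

From the cardiomyocyte's side, the day begins with serum withdrawal, an hour with antagonist, and then a large dose of endothelin-1. At 100 nM, the agonist is far above its usual receptor affinity, and it dissociates very slowly once bound. I therefore expect IC50s well above the antagonists' binding constants, with a possible advantage for a compound that stays on the receptor longer. That would complicate a claim about affinity, but all four face the same challenge, and complete curves show that each can suppress the response.

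Over the next 21 hours, the cell makes and secretes proBNP while some receptors internalize. Could the response have faded before measurement? The required separation between vehicle and endothelin-only wells answers that directly. Compounds might also differ in stability or binding to plastic and medium proteins, but those differences are part of their potency in this particular assay.

Brefeldin A then blocks export, so the stain mostly reflects protein made during the final three hours. It also collapses the Golgi into the endoplasmic reticulum, which makes me question a perinuclear score. However, retained proBNP can still accumulate around the nucleus, every well receives the same treatment, and the controls establish that the pattern distinguishes stimulated cells. Scoring cells as positive or negative may shift the midpoint relative to total protein, but a shared threshold is unlikely to create a consistent tenfold gap.

I also consider a cell that is sick or loosening from gelatin without serum, since it might stop making proBNP regardless of receptor blockade. General deterioration would spoil control separation, while compound-specific harm is addressed by antagonist-only wells and excluding toxic doses. Counting only α-actinin-positive cells guards against differences in culture purity.

I would go ahead as planned and call it the most potent of the four at suppressing endothelin-1-induced proBNP under these conditions. With complete curves and a tenfold advantage across five differentiations, I am quite confident that the risk of a misleading ranking is low.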